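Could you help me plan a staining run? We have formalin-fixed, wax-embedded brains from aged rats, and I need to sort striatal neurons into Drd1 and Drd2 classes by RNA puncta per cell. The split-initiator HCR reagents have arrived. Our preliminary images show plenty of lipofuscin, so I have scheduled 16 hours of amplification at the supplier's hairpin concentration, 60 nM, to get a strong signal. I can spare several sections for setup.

Your 16 hours can stay, since brief amplification would leave fainter puncta competing with lipofuscin. Make 6 nM per hairpin your starting condition, though. Ten times that amount, left so long, can create nonspecific puncta and make neurons appear to express both receptors.

Spend the spare sections on a 6, 20 and 60 nM series, because evidence for the dilution is limited to one laboratory. Include probe-free partners to measure false signal and a hairpin-free section to identify pigment. Adopt the most dilute condition that retains both known neuron populations.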